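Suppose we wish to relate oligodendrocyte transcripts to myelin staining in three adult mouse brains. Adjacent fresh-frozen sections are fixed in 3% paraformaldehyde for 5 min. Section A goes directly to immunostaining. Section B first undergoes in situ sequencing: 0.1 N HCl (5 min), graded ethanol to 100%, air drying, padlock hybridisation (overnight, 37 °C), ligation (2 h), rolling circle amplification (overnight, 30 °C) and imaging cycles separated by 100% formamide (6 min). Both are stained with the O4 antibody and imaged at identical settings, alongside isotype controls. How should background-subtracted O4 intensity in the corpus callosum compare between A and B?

The O4 antibody recognises chiefly sulfatide, a membrane glycolipid, so the comparison depends on what happens to that lipid. During five minutes in paraformaldehyde, neighbouring proteins become lightly crosslinked, but sulfatide has no free amine and remains held only by its membrane. In section A, it stays in aqueous buffer and is still present when the antibody arrives, provided detergent is avoided.

In section B, brief dilute acid probably does little to it. The ethanol series, however, disrupts the myelin bilayers and dissolves their lipids, which can leave a thin section within minutes. Drying, two warm overnight incubations and neat formamide further disturb what remains. Myelin is rich in sulfatide, so slight losses might go unnoticed, but this treatment is likely to remove or displace most of it. Isotype controls measure nonspecific binding and cannot reveal missing antigen.

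Background-subtracted O4 intensity in the corpus callosum should therefore be much lower in B than in A, possibly near background, in all three brains. The difference would reflect processing rather than myelin content. Transcripts in B should be registered to O4 staining in A, or B should be stained for a fixable myelin protein such as MBP, after confirming that its epitope survives the workflow.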